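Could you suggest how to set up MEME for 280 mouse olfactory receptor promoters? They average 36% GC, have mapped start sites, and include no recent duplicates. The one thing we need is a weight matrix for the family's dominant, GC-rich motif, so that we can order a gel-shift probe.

Your sequences are strongly skewed, which raises the question of what to count as chance. A baseline sharing that skew makes patterns of similar composition look ordinary, and weakly enriched ones can drop out. In these promoters, a local background can lose real AT-rich homeodomain sites, so a full inventory would need a genome-wide promoter background too.

That loss may well occur in your run, but it can't change your probe. Your only target is GC-rich, and remains conspicuous against AT-rich DNA.

Use the usual matched background, built from a few kilobases around your start sites. Search the 200 bases upstream, take the dominant GC-rich matrix, and design the probe from a strong match.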